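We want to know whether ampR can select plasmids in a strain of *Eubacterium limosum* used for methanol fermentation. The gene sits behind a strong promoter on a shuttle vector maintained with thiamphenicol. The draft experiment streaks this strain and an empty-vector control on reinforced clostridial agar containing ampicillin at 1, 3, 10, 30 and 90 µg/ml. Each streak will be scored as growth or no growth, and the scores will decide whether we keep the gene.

Add carbenicillin, including 5, 10, 15, 20, 25 and 35 µg/ml, and titrate both drugs in broth too. To see why, let L be the lowest dose that stops the control and H the highest that supports the marked strain. A dose c selects only when L ≤ c ≤ H. Both bounds depend on drug and medium, so failure on ampicillin agar leaves the other combinations undecided. Furthermore, threefold steps can miss any window with H/L below three. Here, expect a carbenicillin window around 15–25 µg/ml, which 10 and 30 straddle. That estimate rests on thin evidence, so remeasure it.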